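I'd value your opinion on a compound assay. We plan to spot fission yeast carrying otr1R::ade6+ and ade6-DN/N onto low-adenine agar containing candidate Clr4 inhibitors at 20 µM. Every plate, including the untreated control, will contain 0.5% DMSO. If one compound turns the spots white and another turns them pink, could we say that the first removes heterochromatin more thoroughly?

Solvent effects are the obvious objection, but equal DMSO throughout takes care of that.

The harder issue is that you are ranking effects without knowing what full inhibition looks like. Removing a target shows how far blocking it should move a downstream signal. A response beyond that point suggests action somewhere else.

Your benchmark is therefore clr4∆, and the pink compound may already have reached it. The white one might disturb chaperones, transcription or pigment synthesis, so you could pursue the wrong lead. That is an extrapolation from mutants and needs testing with drugs.

You can't rank them that way, because complete loss has no fixed color. It is close to white with ade6-m210, yet can be decidedly pink with ade6-DN/N. The reason is unknown and reports conflict, so spot clr4∆ carrying your allele beside the parent, with and without each compound, for four days at 30 °C. Favor compounds that bring the parent to the untreated deletion's shade. Check white spots for reporter RNA by RT-qPCR, and compare heterochromatin loss by H3K9me2 ChIP at dg and tlh.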